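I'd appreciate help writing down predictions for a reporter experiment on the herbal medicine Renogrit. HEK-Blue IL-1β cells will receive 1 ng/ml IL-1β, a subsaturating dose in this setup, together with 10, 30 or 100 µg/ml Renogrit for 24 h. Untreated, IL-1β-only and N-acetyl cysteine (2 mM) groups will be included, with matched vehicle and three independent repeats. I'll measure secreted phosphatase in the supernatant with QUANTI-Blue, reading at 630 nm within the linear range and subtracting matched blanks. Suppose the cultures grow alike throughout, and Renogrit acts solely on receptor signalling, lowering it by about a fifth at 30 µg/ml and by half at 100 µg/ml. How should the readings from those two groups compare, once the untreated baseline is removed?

The reading reflects phosphatase accumulated over 24 hours, so the prediction depends on whether cell number, reporter production and colour development preserve the difference in signalling.

Toxicity could imitate inhibition, because fewer cells secrete less enzyme. To account for these effects, it would have to remove roughly a fifth and a half of the secreting population over the incubation. That is incompatible with cultures that grow alike and an extract that acts solely on receptor signalling. The same assumption excludes direct inhibition of the phosphatase, while matched blanks remove the extract's own colour.

Saturation could instead hide inhibition. IL-1β at 1 ng/ml is about 60 pM, or roughly seven billion molecules in a 200 µl well. With some 50,000 cells, that is over 100,000 molecules per cell, probably well above the receptor number, so ligand is unlikely to run out. If the pathway were driven far onto its plateau, halving the signal might barely change secretion, but the dose is known to be subsaturating here. Some curvature may remain and shift the figures modestly, though it should not erase or reverse their order. At the detection step, reading within the linear range keeps absorbance proportional to enzyme. The phosphatase is also stable over a day, so the supernatant retains the accumulated difference.

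After subtraction of blanks and the untreated baseline, the 30 µg/ml group should therefore read about 80 percent of the IL-1β-only response, and the 100 µg/ml group about 50 percent. The higher dose should give roughly 0.6 times the reading of the lower dose. For example, a net IL-1β-only absorbance of 1.0 would correspond to about 0.8 and 0.5, with both groups remaining clearly above baseline.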